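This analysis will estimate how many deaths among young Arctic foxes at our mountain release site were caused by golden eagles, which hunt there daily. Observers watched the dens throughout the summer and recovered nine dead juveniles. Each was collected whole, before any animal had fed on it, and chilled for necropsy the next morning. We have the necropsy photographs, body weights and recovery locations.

We will classify deaths from the wounds exposed by skinning. When feeding has removed the killing wounds, this approach misses eagle kills, and feathers retained in the mouth from a defensive bite may be the only clue. These foxes were collected before anything ate them, so their injuries remain available to read. Talon punctures with surrounding hemorrhage, sought especially on the upper neck and shoulders, will count as eagle predation. Other deaths will be diagnosed from routine necropsy findings. We will report eagle kills out of nine, without adjustment for lost wounds.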